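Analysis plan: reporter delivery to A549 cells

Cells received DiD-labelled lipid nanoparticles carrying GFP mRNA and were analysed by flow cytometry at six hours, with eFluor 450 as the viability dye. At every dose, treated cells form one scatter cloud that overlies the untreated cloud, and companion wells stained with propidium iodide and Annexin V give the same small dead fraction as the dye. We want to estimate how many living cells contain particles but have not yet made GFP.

We will use conventional gating. Extra gates are needed when lipid nanoparticles create a damaged population with low forward scatter, because those cells hold particles, barely express, and can partly pass an amine-reactive viability dye. In these samples, scatter is unchanged and the stains agree on treated cells, so eFluor 450 is adequate to define the live population.

We will remove debris, select singlets and retain dye-negative cells. Compensation will come from single-colour controls. The DiD threshold will be set on untreated cells, and the GFP threshold on cells given labelled particles with non-fluorescent cargo. The same gates will apply across doses.

The primary outcome will be the number of live DiD-positive, GFP-negative cells divided by the number of live DiD-positive cells. Viability, cell counts and median fluorescence in both channels will accompany it for each independent culture.

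We will interpret these cells as viable cells without detectable expression at six hours. Delayed expression and limited endosomal escape are both reasonable explanations, although one time point cannot distinguish them.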